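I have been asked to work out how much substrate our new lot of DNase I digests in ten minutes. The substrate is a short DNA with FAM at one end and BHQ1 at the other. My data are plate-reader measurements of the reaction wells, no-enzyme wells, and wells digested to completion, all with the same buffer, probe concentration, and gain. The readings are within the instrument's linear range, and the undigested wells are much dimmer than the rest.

Can I trust the difference in brightness between my standards? I could not carry it over to bands on a denaturing gel, where BHQ1 can lose most of its quenching and a solution-based correction would understate cleavage. But these samples and standards were all read in solution under matching conditions, and none underwent electrophoresis. The usual normalization applies.

I will calculate the fraction digested as (F − F0)/(F100 − F0), where F is the ten-minute reading, F0 is the no-enzyme reading, and F100 is the complete digest's reading.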